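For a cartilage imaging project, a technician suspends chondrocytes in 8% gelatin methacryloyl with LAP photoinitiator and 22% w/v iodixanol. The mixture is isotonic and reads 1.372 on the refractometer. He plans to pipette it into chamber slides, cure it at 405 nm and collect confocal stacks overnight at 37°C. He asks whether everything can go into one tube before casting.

Question 1. When does premixing iodixanol prevent a gel from forming?

It does so when setting depends on native collagen I assembling into fibrils, which even 3% can reversibly block. Such gels should be set beforehand.

Question 2. Does this matrix depend on that process?

It does not. Gelatin methacryloyl cures through covalent bonds formed under light, so no fibril assembly is needed.

Question 3. How should he proceed?

He should mix everything in one tube, cast and confirm curing as usual, then image in medium containing 22% iodixanol to maintain the match.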